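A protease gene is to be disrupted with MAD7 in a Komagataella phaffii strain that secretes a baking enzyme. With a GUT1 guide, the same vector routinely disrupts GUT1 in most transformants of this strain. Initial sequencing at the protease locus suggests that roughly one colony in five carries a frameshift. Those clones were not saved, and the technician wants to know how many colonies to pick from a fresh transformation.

An edit requires both nuclear entry and cutting at the target. When MAD7 edits poorly everywhere, an inherited SV40 localization signal is a suspect. This vector disrupts GUT1 efficiently, so nuclear delivery is adequate and ordinary sampling applies.

Each independent colony carries a frameshift with probability p. All n colonies therefore lack one with probability (1−p)^n. Setting that risk to 0.05 and taking logarithms gives n = ln(0.05)/ln(1−p). For p = 0.2, this rounds up to 14. Keep the vector and sequence 14 colonies for about a 95% chance of finding a frameshift.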